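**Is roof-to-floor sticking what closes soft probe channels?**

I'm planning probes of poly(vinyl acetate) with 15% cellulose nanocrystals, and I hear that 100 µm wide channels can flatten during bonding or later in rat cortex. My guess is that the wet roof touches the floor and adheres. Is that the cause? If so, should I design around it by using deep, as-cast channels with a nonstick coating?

Sticking could explain the collapse in cortex, but it hasn't been demonstrated. Creep or swelling under tissue pressure accounts for it just as well, and a coating aimed at adhesion might do nothing about those. A narrower channel should help whichever is responsible.

The loss during assembly has a known fix. As-cast 100 µm channels do come off the mold deeper, but soaking and thermal bonding take away half or more of that depth. The finished devices fail more often and need more than double the syringe force. Channels heat-pressed on their mold keep their shape, most likely because pressing stiffens the film, though that gain is known for dry film and bonding is done wet.

Here is what I would do.

1. Use a PDMS mold with 50 µm wide channels. Pressing doesn't save every 100 µm channel in rat cortex, whereas osmotic pumps feeding 50 µm channels empty by the expected amount, on average, over six weeks.
2. Include two angled side outlets, since a lone tip outlet picks up more debris.
3. Cast from DMF and give the film a week under vacuum at 60 °C.
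4. Keep it on the mold, sandwich both between PTFE sheets, and press at 90 °C for one hour. You will have to find the pressure yourself, starting with the least that gets channels through bonding. Don't count on an oven alone, which hasn't been shown to suffice.
5. Demold and soak overnight in water at 20 °C, along with a pressed cover. Bond the pair at 50 °C for 15 minutes.
6. Pump air through each submerged device at 100 µL/h with a 3 mL syringe. A pass means bubbles at the outlets only and plunger force below 1000 g. Make extras, because around four in ten won't pass.

Leave the coating aside and build pressed 50 µm probes.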